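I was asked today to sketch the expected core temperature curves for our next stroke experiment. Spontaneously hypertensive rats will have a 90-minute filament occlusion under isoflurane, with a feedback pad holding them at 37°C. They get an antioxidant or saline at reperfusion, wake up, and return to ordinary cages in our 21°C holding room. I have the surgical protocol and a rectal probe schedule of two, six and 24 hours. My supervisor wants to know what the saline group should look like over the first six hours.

My first instinct is a line that starts at 37°C and climbs toward 39°C, since isoflurane clears quickly and strokes can cause fever. But anesthesia dilates skin vessels and suppresses heat production, and thermoregulation can stay impaired after waking. Without the pad, even saline rats should cool.

So I will draw a fall to about 34.5°C roughly 45 minutes after waking, then a gradual return over a few hours. The group mean should be slightly shallower, because individual troughs will not coincide. I cannot count on fever to cancel this. It depends on hypothalamic ischemia, and even with warming this strain may average only 37–38°C.

The dip is inferred from rats without stroke, so I need a pilot in sham and stroke animals. Our two-hour check could miss it, so I will implant loggers sampling every five minutes and record cage-side air temperature.

Since cooling protects the brain, I will also propose placing cages half over a 37°C mat for six hours, logging through 24 hours, and extending warming if needed.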